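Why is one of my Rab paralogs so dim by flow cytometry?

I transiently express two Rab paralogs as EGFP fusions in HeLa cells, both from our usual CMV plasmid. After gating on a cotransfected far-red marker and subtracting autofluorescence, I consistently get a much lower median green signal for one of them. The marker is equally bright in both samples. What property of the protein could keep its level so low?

Both fusions have only ever been measured behind one 5′ untranslated region (UTR). That looks like a fair comparison, but a vector can suit one coding sequence and severely restrict a similar one. Your marker reports DNA delivery and is blind to this, however many events you collect.

Before looking for a protein property, reclone both fusions into a backbone with a different 5′ UTR, leaving EGFP and the Kozak sequence alone. The bright paralog must move too, because it may also gain. Run the four plasmids together, with at least two independent preps apiece, and check that dim and bright signals are above background and within the detector's linear range.

For each backbone, divide the dim paralog's corrected median by the bright one's. A ratio that reproducibly changes between backbones means the comparison depends on the construct, and even a large gap may close. A gap that survives justifies examining mRNA and degradation.

Support for this comes from limited blotting, and the UTR is a suspected cause only, so you need the swap to know whether it affects your Rabs.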